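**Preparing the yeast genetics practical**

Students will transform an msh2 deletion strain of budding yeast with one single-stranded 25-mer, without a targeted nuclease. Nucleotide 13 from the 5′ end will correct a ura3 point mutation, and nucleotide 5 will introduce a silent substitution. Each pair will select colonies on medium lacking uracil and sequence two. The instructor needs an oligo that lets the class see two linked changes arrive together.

1. **Pilot the exercise before term.** Growth reports only the central correction. In mouse embryonic stem cells lacking mismatch repair, internal cutting of the oligo removes the outer change from roughly nine of ten selected colonies. Yeast might share this problem.

2. **Order a plain and a protected version.** Give both a locked nucleic acid at nucleotide 13, and give the protected one phosphorothioates at linkages 5–6, 6–7 and 7–8. Regardless of the enzyme involved, this placement lets about nine in ten mouse colonies keep both changes.

3. **Do not substitute an end cap.** The cut in mouse cells lies 3′ of the outer change, so a cap can add colonies without improving the odds for a student picking two.

4. **Transform with each, count colonies per cell plated, and sequence about 20 per version.** The class needs both good retention and enough colonies.

5. **Choose the class stock.** Issue the plain version if it retains the silent change. Issue the protected version if it does clearly better and gives every pair enough colonies.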